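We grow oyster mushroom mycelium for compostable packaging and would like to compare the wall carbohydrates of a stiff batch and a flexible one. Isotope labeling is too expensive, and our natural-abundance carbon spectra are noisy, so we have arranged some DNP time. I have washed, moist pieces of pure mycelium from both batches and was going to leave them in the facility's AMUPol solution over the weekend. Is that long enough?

Grind each sample in the radical solution for 10–15 minutes, using 50 µL of fresh 10 mM AMUPol per 5 mg or so of mycelium. A soak of any length may leave the signal unenhanced, most likely because tightly packed walls keep the radical out. Working it in with a pestle can raise the signal around thirtyfold. That figure is not established across fungi, so check both batches by dividing the microwave-on intensity at 99–105 ppm by the microwave-off intensity. Regrind any sample in which only the solvent gains signal.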